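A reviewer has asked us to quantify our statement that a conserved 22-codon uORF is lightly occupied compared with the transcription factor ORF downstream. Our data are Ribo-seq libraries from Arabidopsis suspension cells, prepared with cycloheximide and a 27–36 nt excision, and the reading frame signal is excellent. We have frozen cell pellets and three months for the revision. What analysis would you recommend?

The standard answer is to divide the two per-codon densities in your existing libraries, but those libraries omit ribosomes with a vacant A-site, which protect only about 21–25 nt. Such footprints appear even with cycloheximide. Expect a minor class, although it varies between labs and can be around half. They can be enriched near start codons, and possibly over the first 25 or so codons, at stops and in leaders. Your whole uORF fits that description, so its relative occupancy is probably underestimated, though the gap may be small. A clean frame signal cannot reveal this.

The positional evidence comes largely from one lab, others' results are mixed, and the uORF effect has no direct test. Measure it in your cells:

1. Adjust RNase I until sucrose gradients show both monosome and disome peaks.
2. Recover 20–38 nt from the monosomes, which is the essential change. Also recover 50–75 nt from the disomes.
3. For every read length, plot both ends around stop codons. Short and long classes should share 5′ ends and differ by about 8–12 nt at their 3′ ends.
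4. Confirm that short reads are periodic. Normalize each class separately and look for enrichment at starts, early codons and stops. A small short-read peak does not mean failure.
5. Using counts from before that normalization, calculate short, long and combined density per codon in each ORF. Report the combined ratio beside the long-only ratio.
6. Treat disomes separately, since they accumulate at many conserved uORF stops. Their 5′ ends lie about 30 nt upstream of the monosome's when collided, or 33 and 36 nt when spaced by one and two codons.

If new libraries prove impossible, give the ratio with its size window and say that the true value is probably higher, perhaps only slightly. Trimming start and stop peaks leaves any early-codon bias. Comparing against the main ORF's first 22 codons is a sensible but untested sensitivity check.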